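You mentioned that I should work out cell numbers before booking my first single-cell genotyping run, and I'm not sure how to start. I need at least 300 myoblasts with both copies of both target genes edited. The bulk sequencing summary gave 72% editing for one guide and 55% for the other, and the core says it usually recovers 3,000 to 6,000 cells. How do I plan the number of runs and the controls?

Plan on one run initially, with cells frozen for more. If those percentages are allele frequencies and editing is independent, the fraction with all four copies edited is 0.72² × 0.55², or about 16%.

Assuming 70% of recovered cells give calls at both genes, you'd get roughly 330 to 660 qualifying cells. Edits usually cluster in the same cells, which helps, but the low end is tight. If you need frameshifts on every copy, the fraction could fall to 3%, meaning three to five runs, so recalculate from your bulk frameshift rates.

Short single-cell amplicons may miss deletions over roughly 40 bp. If these are common in bulk, budget on each rate times (1 − L), where L is their share of edited reads, until your first run shows they're recovered.

Include unedited myoblasts, ideally a 5 to 10% spike-in from a SNP-distinguishable donor, and use heterozygous SNPs to measure dropout, which makes monoallelic edits look biallelic or wild type. Genotyping destroys the cells, so if you need 300 alive, you'll need clones.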